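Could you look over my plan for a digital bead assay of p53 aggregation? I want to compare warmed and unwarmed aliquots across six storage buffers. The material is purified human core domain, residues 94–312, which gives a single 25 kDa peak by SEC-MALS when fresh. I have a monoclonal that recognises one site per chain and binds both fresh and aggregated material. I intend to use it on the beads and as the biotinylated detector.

Your design is suitable. Using one antibody twice causes trouble when the normal protein already repeats the epitope, as full-length p53 does in its dimers and tetramers. Your construct lacks the tetramerisation domain, and its measured mass is that of one chain. Capture occupies that chain's only site, so detection requires chains to have joined together. Go ahead as follows.

1. Couple one portion of antibody to the beads and biotinylate another. Prepare buffer blanks, freshly gel-filtered monomer as the negative control, and a deliberately aggregated batch as the positive control.

2. Prepare at least three independent warmed and unwarmed aliquots per buffer, all at one protein concentration. Dilute them into a common assay diluent just before measurement. Keep them cold until then, since the core domain is only marginally stable.

3. Start with 100 µL diluted sample and 30 minutes of capture. Follow with 0.3 µg/mL detector and then 150 pM streptavidin-β-galactosidase for ten minutes each, with washes after every incubation. The fresh monomer will show whether handling itself creates aggregates.

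4. Adjust reagent concentrations for signal-to-blank ratio and dynamic range. Run several dilutions of each sample, and spike the positive control into each diluted buffer to check recovery.

5. For comparisons between days, calibrate with the PEG-spaced epitope peptide attached to 15 nm carboxylated silica by EDC and sulfo-NHS, provided the epitope is linear. Use a four-parameter logistic fit weighted by 1/y². Convert the blank mean plus 2.5 standard deviations into your detection limit.

6. Compare the increase on warming across buffers in particle equivalents. These are relative values, because aggregate size affects the response. Check the best and worst buffers by imaging and by loss of the monomer peak, since a few large clumps can give fewer counts than many small ones.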